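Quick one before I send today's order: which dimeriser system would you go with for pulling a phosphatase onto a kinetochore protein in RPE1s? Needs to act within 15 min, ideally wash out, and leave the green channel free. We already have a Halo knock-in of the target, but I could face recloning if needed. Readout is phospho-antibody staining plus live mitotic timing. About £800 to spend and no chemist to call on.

I'd order the rapalog AP21967, sold as A/C Heterodimerizer, and use FKBP with FRB T2098L. It recruits within minutes, needs no fluorescence channel and largely spares mTOR. A small vial plus Addgene plasmids should fit £800, but check the quote. The catches are recloning and effectively no washout.

Put FRB on the target and mCherry-FKBP on the phosphatase, with its own targeting regions removed where possible. If reaching the outer kinetochore is enough, use Mis12 as the anchor and keep your Halo knock-in for far-red imaging. Start at 250 to 500 nM and fix at 5, 15 and 30 minutes. Keep phosphatase expression low and stable, and include catalytically dead and drug-only controls. For staining, hold cells with nocodazole and MG132 so that mitotic exit can't masquerade as direct dephosphorylation.

If money is tight, 100 nM rapamycin works with the same constructs, although it inhibits mTOR. If washout is essential, choose abscisic acid with ABI and PYL tags, starting around 250 µM. It's cheap and reversible, but confirm that recruitment meets your 15 minutes.

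TMP-Halo dimerisers would suit your knock-in best, since they recruit an eDHFR fusion and reverse with free trimethoprim. They usually mean custom synthesis or a gift, so ask a lab that uses them for an aliquot, but don't hold up today's order.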